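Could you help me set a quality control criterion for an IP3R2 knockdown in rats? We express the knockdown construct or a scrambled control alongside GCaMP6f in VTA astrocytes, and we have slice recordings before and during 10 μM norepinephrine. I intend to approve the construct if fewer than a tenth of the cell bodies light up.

That rule could reject a construct that works. In young adult mouse VTA, even complete IP3R2 deletion can leave most somata responsive, with large oscillations giving way to a sustained signal around a third as high. The evidence is narrow and may not extend to rats, so test it as follows.

1. Establish that scrambled controls respond. Mouse preparations range from nearly universal activation to none, for reasons unresolved between labs. Unresponsive tissue would let a useless construct pass. If controls stay quiet, check your drug and imaging on hippocampal astrocytes.
2. Choose expressing somata by anatomy, regardless of whether they flash.
3. Calculate ΔF/F0 = (F − F0)/F0 with F0 fixed before drug arrival, which preserves slow elevations.
4. Find when whole-field fluorescence passes its baseline mean plus two standard deviations, and measure each soma's maximum and area over the following minute.
5. Compare those values and the trace shapes between groups.

Smaller, flatter responses would be consistent with knockdown. Base approval on a direct measurement of astrocytic IP3R2 loss as well.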